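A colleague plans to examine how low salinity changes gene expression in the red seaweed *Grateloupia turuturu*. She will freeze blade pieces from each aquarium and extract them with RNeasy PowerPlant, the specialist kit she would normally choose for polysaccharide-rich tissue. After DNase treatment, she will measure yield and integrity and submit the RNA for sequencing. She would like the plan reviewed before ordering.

This kit would be a poor purchase for *Gelidium vagum* or *Gracilariopsis longissima*. In those agar producers, both the specialist kit and CTAB yield little compared with ordinary guanidine lysis and a silica column. Her alga, however, is *Grateloupia turuturu*, in which the specialist kit delivers enough intact RNA and standard columns do not. Being a red seaweed is not sufficient reason to change methods. Her DNase step and routine quality checks are appropriate, so she should order the PowerPlant kit and proceed as planned.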